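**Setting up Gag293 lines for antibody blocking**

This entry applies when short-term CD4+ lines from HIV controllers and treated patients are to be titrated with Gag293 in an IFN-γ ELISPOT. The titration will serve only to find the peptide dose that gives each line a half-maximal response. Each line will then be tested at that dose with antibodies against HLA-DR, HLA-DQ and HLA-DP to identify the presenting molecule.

The usual first move is to fit a sigmoid and take its EC50, and here that is correct. EC50 can fall short when the aim is to compare avidity, because controller lines often respond to far smaller amounts of Gag293 than treated patients' lines with a similar midpoint. This titration only has to supply a half-maximal dose, which is exactly what EC50 is.

1. Plate replicate wells across a dilution series that covers the bottom, rise and plateau of the response. The fit needs both ends to place the midpoint.
2. Match the cell number, presenting cells and incubation time to the planned blocking assay. A dose chosen under other conditions may not carry over.
3. Include several wells without peptide and subtract their mean. Spontaneous secretion should not count toward the response.
4. Fit a sigmoid to spots against log concentration for each line separately. Individual lines can need different doses even when group averages agree.
5. Inspect the fit around its midpoint and top. If counts are still climbing at the highest dose, add higher doses, because an uncertain plateau makes the EC50 uncertain too. If spots merge, repeat with fewer cells.
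6. Check that half the maximum stands well clear of background. There must be enough spots for a fall to be measurable.
7. Lay out the blocking plate with peptide alone, peptide with each antibody, peptide with isotype controls, and no peptide. These let you tell specific inhibition from a general effect of adding antibody.

How far a line's response extends into the weakest dilutions has no bearing on this choice, so no further analysis is needed. Use each line's fitted EC50 as its dose and proceed to blocking.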